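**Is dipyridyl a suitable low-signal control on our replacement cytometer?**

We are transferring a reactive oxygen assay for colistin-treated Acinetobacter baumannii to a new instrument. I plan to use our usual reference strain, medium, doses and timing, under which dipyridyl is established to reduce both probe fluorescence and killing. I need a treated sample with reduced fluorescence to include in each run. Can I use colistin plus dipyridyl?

**Best answer**

Yes. Trouble arises when people assume that dipyridyl suppresses radicals in an untested combination. With SM10, another membrane-active compound, it raises both probe signal and killing in at least one E. coli strain grown in air. Its effect is not uniform across labs and compounds, which is why each system needs checking.

Yours already has that check, because dipyridyl lowers both readouts under the very conditions you will use. Changing the cytometer does not change the biology. You are also making no claim that killing requires reactive oxygen, so this job needs no anaerobic comparison.

Prepare solvent, dipyridyl-only, colistin-only and combined samples according to your existing protocol, each with an unstained partner. Set the detector so that the dimmest and brightest samples are on scale, then hold the settings and gates constant. Compare background-corrected median fluorescence across three independent cultures to confirm that the new instrument resolves the familiar decrease. Keep colistin plus dipyridyl as your low-signal control and go ahead with the transfer.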